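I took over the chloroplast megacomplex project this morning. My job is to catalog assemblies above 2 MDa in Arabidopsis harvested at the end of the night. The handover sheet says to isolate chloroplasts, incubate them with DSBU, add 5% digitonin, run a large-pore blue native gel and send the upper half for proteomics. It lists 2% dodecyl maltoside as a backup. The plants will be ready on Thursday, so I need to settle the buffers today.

The DSBU goes in before the detergent, and that order changes what I need. Linked chloroplasts will give up very little to digitonin. The backup will not rescue me, because dodecyl maltoside mainly brings out things below 2 MDa. With covalent bonds holding the partners together, I can afford SDS.

I will use 1 mM DSBU, with 10% DMSO final and chlorophyll at 0.3 µg per µL, for two hours at room temperature. Then I will mix one to one with buffered 2% SDS to reach 1%, wait 20 minutes and clear at 20,000 × g for two minutes. Each lane gets 20 µg chlorophyll equivalent.

The gel buffers must change too. I need 0.1% SDS at the cathode and no Coomassie anywhere, as the detergent already charges the proteins.

I should not be put off by pale staining. Summed iBAQ and cross-link counts per slice will tell me about recovery, and an unlinked SDS sample will show whether the heavy signal requires DSBU. My catalog will list apparent masses, since native markers may mislead here.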